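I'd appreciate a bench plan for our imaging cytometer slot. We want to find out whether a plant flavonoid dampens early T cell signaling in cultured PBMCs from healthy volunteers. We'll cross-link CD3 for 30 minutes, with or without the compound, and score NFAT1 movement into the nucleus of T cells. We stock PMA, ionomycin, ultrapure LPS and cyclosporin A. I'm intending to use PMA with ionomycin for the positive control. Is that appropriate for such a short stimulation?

It is, and the deciding detail is that you're scoring NFAT. Its entry into the nucleus requires dephosphorylation by calcineurin, which depends on a rise in calcium. Ionomycin delivers that rise, and PMA does not.

My advice would differ for a half-hour IκBα and phospho-p65 stain on these cultures. For that assay, 50 nM PMA by itself activates virtually every T and B cell, while monocytes respond poorly and get 100 ng/mL ultrapure LPS instead. Although your cells and timing match, your transcription factor calls for the conventional mixture.

1. Suspend the cells in warm, calcium-containing medium at 200 μL per tube. Keep EDTA and EGTA out of the stimulation.
2. For each donor, label tubes for vehicle, flavonoid only, CD3 cross-linking, cross-linking with flavonoid, and the positive control. Add a duplicate positive control to receive 1 μM cyclosporin A.
3. Pretreat the relevant tubes with flavonoid or cyclosporin A for 30 minutes, matching the solvent concentration throughout.
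4. Start the cross-linking, and add 50 nM PMA plus 1 μM ionomycin to both positive control tubes. Hold everything at 37°C for 30 minutes.
5. Fix directly with formaldehyde, without washing first, because NFAT returns to the cytoplasm once the calcium signal ends.
6. Permeabilize and stain for NFAT1, DNA and T cell markers that your stimulating antibody won't block.
7. Acquire focused, single T cells, and calculate the similarity between each cell's NFAT1 and nuclear images.
8. Set a translocation threshold from the vehicle sample, and compare the percentage above it after cross-linking with and without flavonoid, donor by donor.

Expect mostly cytoplasmic NFAT1 with vehicle and clearly nuclear NFAT1 in the positive control. Cyclosporin A should prevent that movement, confirming that your score reflects calcineurin activity. Go into your slot with PMA plus ionomycin as the positive control.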